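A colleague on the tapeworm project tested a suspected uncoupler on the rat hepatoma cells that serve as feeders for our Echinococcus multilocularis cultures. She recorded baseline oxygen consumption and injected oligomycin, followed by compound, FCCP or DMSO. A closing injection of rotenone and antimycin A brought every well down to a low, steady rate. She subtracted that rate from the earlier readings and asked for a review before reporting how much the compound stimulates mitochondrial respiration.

A hasty figure taken straight from the raw traces would overstate mitochondrial respiration, because it would include oxygen consumed elsewhere in the cell. It would also understate the mitochondrial fold increase, since that extra consumption inflates the denominator. Her subtraction deals with both errors.

The correction becomes misleading when cells respond to uncouplers but fail to respond to rotenone and antimycin A. Intact germinal layer cells of the parasite can behave that way, leaving their mitochondrial share undetermined. Her wells contained rat cells, however, and their respiration fell to a clear plateau. The inhibitors evidently worked, and the remainder can reasonably be treated as non-mitochondrial.

The analysis should go ahead as she has set it up. She should compare the corrected rates with the DMSO and FCCP wells on the same plate, state the concentrations, and complete at least three independent experiments. To describe the compound as an uncoupler, she should also show that it lowers membrane potential, for example by TMRE imaging. Her calculation needs no revision.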